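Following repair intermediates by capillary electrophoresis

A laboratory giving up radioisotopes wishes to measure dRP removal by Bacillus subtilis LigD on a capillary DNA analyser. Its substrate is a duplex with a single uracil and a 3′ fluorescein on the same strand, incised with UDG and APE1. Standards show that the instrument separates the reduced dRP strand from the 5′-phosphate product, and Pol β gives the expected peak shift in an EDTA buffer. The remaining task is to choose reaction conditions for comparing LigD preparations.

The most important choice concerns the DNA beside the lesion. Incision leaves a one-nucleotide gap, and this LigD gives detectable release only after it is filled, apparently because the upstream end must abut the downstream duplex. Pol β has no such need. Copying its buffer on the grounds that lyase chemistry is metal-independent could make every LigD preparation appear inactive, whatever the detector.

1. Put the incised duplex in about 0.6 mM MnCl₂ with no excess EDTA. Prepare reactions with no nucleotide, with 10 µM templated dNTP, and with 10 µM templated NTP. The ribonucleotide favours sealing. Free ddNTP is a poor substitute because it is inserted inefficiently.
2. Construct a second substrate from two adjacent strands that cover every template base. Give the labelled downstream strand one additional, unpaired, 5′-phosphorylated deoxyuridine, and convert this to dRP with UDG alone. Assay without nucleotides, both with and without manganese. A dideoxy upstream end can be used to prevent sealing while preserving release.
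3. Begin with 60 nM enzyme for 30 minutes at 30°C, then titrate. These conditions suit 0.5–1 nM radiolabelled DNA and may need adjusting for fluorescence.
4. Reduce on ice with 100 mM fresh NaBH₄. Desalt, denature and inject alongside standards.
5. Integrate the 5′-phosphate, adenylated and ligated peaks. The last two can appear without ATP because purified ligase may already be adenylated. Divide their combined area by that area plus the remaining dRP peak. Correct for spontaneous loss and uncut DNA with matched samples lacking LigD.
6. Verify that the ligated peak survives alkali, which would cleave a strand sealed with its abasic sugar still present.

Evidence for the filling requirement is limited to endpoint gels with this one enzyme, and the structural explanation is an inference. Running both substrates checks the behaviour on the new instrument and should be repeated for any homologue.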